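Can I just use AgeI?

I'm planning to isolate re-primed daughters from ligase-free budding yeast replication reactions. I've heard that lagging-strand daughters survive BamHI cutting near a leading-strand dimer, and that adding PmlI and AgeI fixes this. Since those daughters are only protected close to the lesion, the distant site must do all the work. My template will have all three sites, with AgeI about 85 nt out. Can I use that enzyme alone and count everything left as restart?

Not without checking. The contamination is real, and the three-enzyme digest removes nearly all of it. But that digest changes site distance, site number, enzyme identity and enzyme volume together. Protection confined to the lesion's neighbourhood is one possibility. Another is that three enzymes simply provide more chances to cut, in which case AgeI alone could leave lagging-strand daughters for you to miscount.

You can test your shortcut on one preparation.

1. Replicate the damaged template with labelled nucleotides. Set up one control with undamaged template and another without Mcm10.

2. Cut near the origin to remove the other fork's arm, and gel-purify the full-length DNA.

3. Split the damaged-template sample four ways. The reference portion gets 1 μL each of BamHI, PmlI and AgeI-HF. The others get 1 μL of BamHI, 3 μL of BamHI, or 1 μL of AgeI-HF. Digest all of them, and the controls, in 1X CutSmart at 37°C for 1 h.

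4. For the final 5 min, add 1 μL of a 1:25 dilution of DpnI to destroy unreplicated methylated template.

5. Run each on a native gel and then in a denaturing second dimension. This step matters most, because it tells you which daughter survived. A stalled strand with a restart strand identifies re-primed DNA, while Okazaki fragments identify lagging-strand daughters. Confirm that the stalled and restart strands are missing from both controls.

6. Compare the digests. If AgeI alone clears the Okazaki fragments, your shortcut works on this template. If triple BamHI clears them, you don't need the distant site.

That last outcome would be useful, because a cut at 85 nt discards any daughters whose gaps end sooner, making the restart signal a lower bound. Use the full mix until you have the comparison, then keep whichever digest removes the Okazaki fragments and retains the most restart signal.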